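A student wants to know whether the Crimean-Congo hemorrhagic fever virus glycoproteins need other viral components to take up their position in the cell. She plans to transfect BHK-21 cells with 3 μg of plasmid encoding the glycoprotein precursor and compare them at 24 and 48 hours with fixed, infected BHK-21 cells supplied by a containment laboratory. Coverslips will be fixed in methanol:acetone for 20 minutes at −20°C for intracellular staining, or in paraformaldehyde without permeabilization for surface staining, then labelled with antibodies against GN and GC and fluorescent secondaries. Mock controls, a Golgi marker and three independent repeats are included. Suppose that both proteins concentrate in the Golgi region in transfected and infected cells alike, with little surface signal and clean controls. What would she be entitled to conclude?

The precursor enters the ER, is cleaved, and yields GN and GC that can stay there, reach the Golgi, continue to the surface or be degraded. Staining shows where the surviving protein accumulates.

One possible loss is protein that reaches the surface and is then shed or retrieved. Weak surface staining cannot exclude this, but such traffic would not undo the observation that the main detectable pool sits in the Golgi region under both conditions.

Fixation could also leave part of the pool unseen, since methanol:acetone extracts lipids and alters some epitopes. However, it generally precipitates membrane proteins in place, and the surface is assessed separately with paraformaldehyde. Creating a false match would require selective loss of a major pool of both proteins, which is unlikely given agreement with a Golgi marker at two time points.

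She can therefore conclude that GN and GC, expressed from their precursor, accumulate in the Golgi region of BHK-21 cells as they do during infection, without needing nucleoprotein, polymerase, viral genomic RNA or infection itself. This applies to the precursor's products together. It does not show that GN or GC localizes alone, or that the other precursor products, such as GP38 and NSm, are dispensable.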